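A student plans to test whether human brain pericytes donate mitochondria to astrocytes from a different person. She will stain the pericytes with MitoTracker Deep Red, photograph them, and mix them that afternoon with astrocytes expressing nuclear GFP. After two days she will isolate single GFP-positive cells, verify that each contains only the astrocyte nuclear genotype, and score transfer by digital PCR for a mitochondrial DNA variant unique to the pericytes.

**1. When does staining and mixing on the same day exaggerate mitochondrial transfer?**

It does so when dye in the recipient is taken as the evidence. Pericytes given too little washout pass MitoTracker Deep Red passively to astrocytes, which then look as though they have received mitochondria. For that kind of readout, donors are stained the previous day, washed and rested for about 24 hours in medium without dye.

**2. Could wandering dye produce a positive cell in this student's experiment?**

No. She identifies recipients by GFP and nuclear genotype, and she identifies donor material by its mitochondrial DNA. Far-red fluorescence enters neither decision. An astrocyte that takes up only dye still has only its own mitochondrial DNA and scores negative, however bright it becomes.

**3. Should she change her schedule?**

She has no need of a day's rest or a dye leakage control. She should mix the cells that afternoon as planned and report the proportion of verified astrocytes that carry the pericyte variant.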